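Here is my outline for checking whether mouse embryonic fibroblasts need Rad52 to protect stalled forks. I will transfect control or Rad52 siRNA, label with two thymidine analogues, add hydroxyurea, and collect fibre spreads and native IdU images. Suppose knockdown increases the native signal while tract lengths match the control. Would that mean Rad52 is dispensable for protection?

Writing "dispensable" could overlook degradation that leaves tract length intact. In hydroxyurea-stalled human MRC5SV40 fibroblasts, chemical RAD52 inhibition gives this same pattern, yet an S1 nuclease protocol reveals MRE11-dependent shortening. For knockdown in mouse cells, that is a risk to check.

Extend the outline so that each siRNA gets direct spreading, a mock digest and an S1 digest, harvested before double-strand breaks accumulate.

For the digests, permeabilise for 5–10 minutes (100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose, 0.5% Triton X-100). Rinse in PBS and then digestion buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). Give 20 U/mL S1 for 30 minutes at 37°C, omitting enzyme from mocks. Rinse in buffer, then 0.1% BSA in PBS, before scraping, pelleting and spreading.

If knockdown tracts fall below controls in the mock but not on direct spreads, suspect handling. If they do so only with S1, report hidden single-stranded DNA and test MRE11 dependence with 50 µM mirin in that arm.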